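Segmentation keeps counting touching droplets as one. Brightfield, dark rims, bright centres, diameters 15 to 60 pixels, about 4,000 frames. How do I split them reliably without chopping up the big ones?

Use a marker-controlled watershed seeded from the bright centres. The dark rims keep those separate even when droplets touch, and one seed per droplet stops the big ones being chopped up.

- Divide by a background image to even out the lighting, then blur with a Gaussian of about 1 pixel sigma.
- Threshold the dark rims, close small gaps and fill holes to make the droplet mask.
- Take the enclosed bright regions as seeds, filling their holes and dropping specks. Reject the gaps trapped between three or more droplets by their low solidity, starting with a cutoff near 0.9, and remove those from the mask too.
- Run scikit-image's watershed on the inverted intensity within the mask, so that boundaries land on the rims.

If large droplets still get several seeds, use h-maxima on the distance transform of the bright regions, starting at h = 2 pixels and raising it. A fixed minimum seed spacing copes badly with your fourfold size range.

Tune on about 20 hand-counted frames, including the most crowded, then freeze the settings for all 4,000. A sudden jump in count between frames flags failures cheaply.

If rims are broken or droplets overlap, try a circular Hough transform with radii of 7 to 31 pixels. Cellpose is the better fallback for squashed droplets.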